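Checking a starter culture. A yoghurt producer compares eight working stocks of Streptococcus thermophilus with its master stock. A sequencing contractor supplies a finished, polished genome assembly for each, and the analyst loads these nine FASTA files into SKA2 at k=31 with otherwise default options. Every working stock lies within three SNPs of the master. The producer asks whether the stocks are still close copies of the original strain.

Dismissing these small distances as a filtering artefact would be a mistake, and could prompt needless resequencing. That artefact arises when SKA2 is given raw reads below roughly 30×. Real k-mers then often occur fewer than the required five times, SNPs disappear, and the minimum count must be reset with help from `ska cov`.

Here the inputs are finished assemblies, to which count filtering does not apply. There is no read histogram to fit, and changing `--min-count` would recover nothing.

The standard workflow therefore stands. After `ska build`, the analyst uses `ska nk` to confirm that each genome contributes a split k-mer total near its length, then reads the SNP counts and unshared split k-mers from `ska distance`. The customary limits apply, since substitutions in repeats or within 15 bases of another variant can escape detection, and a SNP count does not measure gene gain or loss. Provided those routine checks are unremarkable, the analyst reports the distances as calculated and concludes that all eight stocks are very close to the master.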